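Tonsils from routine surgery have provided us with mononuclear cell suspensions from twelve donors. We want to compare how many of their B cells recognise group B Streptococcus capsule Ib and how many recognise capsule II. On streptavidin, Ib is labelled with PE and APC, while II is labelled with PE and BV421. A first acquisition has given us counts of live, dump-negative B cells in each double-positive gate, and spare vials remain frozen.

Restain the spare cells, adding 10 µg/mL unlabelled anti-Siglec-9 before the probes. The reason follows from what each gate contains:

Double positives = antigen-specific cells + Siglec-mediated binders + other background.

Dual labelling, dump channels and decoys shrink the last term. They leave the middle term, because both versions of each capsule carry the α2,3-linked sialic acid that some B cells appear to bind through Siglecs. That term has no known fixed size to subtract, and it can hide specific cells among multiple binders. It must therefore be reduced during staining.

After surface labelling, block on ice, provisionally for 15–20 minutes without washing. Add probes at roughly 2.5 µg/mL for 30 minutes on ice, then wash.

Both capsules share the ligand, so residual Siglec binders should tend to show all three colours. Hence Ib cells are PE⁺APC⁺BV421⁻, and II cells are PE⁺BV421⁺APC⁻. Divide each count by total B cells. APC⁺BV421⁺PE⁻ events estimate background, while triple positives are reported apart because some may be real.

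The supporting evidence is slight, so include unblocked aliquots and verify that blocking reduces triple positives while sparing both specific populations.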